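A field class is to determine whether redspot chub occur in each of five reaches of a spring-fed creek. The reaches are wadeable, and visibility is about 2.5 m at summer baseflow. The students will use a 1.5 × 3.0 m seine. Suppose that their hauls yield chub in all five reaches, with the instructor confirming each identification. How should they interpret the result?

1. What would most people do first, and is it right? They would mark all five reaches as occupied, and they would be correct, because a confirmed catch establishes presence.

2. When would this net mislead them? It can mislead when it comes up empty. In clear, spring-influenced streams, snorkeling typically detects open-water minnows two to three times as often, so seining alone leaves more false absences.

3. Should the class snorkel too? No reach came up empty, so snorkeling would add nothing to these presence records. They should report chub in all five.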